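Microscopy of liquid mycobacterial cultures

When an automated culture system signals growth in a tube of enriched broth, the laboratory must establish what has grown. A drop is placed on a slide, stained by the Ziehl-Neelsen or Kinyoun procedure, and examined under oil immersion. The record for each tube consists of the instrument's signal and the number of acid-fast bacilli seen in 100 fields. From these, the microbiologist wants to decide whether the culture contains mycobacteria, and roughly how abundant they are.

Such a count arises from the cells that remain on the glass after staining and rinsing. Heat alone holds broth smears poorly, even when albumin is present, so a positive culture can read as scanty or negative. Following heat with UV-C turns the medium's albumin into an effective adhesive, probably by cross-linking it, although the mechanism is unproven.

1. Check that the broth contains albumin. Standard OADC enrichment provides about 0.5% bovine serum albumin, so no extra adhesive or centrifugation is needed. For albumin-free suspensions, try adding that concentration.
2. Spread 30–50 µL thinly over a 1 cm circle and air-dry completely.
3. Heat-fix at 65°C for 2 hours.
4. Irradiate the slide, uncovered and smear upward, for 10 minutes in a UV-C crosslinker at about 3.5 mW/cm². Alternatively, allow at least 4 hours under a closed biosafety cabinet's germicidal lamp.
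5. Stain normally, treating the slide as potentially infectious.

With other crosslinkers, begin near 2.1 J/cm². The time in seconds is 1,000 times the dose in J/cm², divided by the irradiance in mW/cm².

Calibrate each lamp with triplicate smears from one culture at several exposure times, pairing every slide with a control under dark paper. A retained film looks hazy after staining, while a lost one looks clear. Since medium alone also leaves haze, count bacilli in 100 fields at 1,000× on coded slides. Adopt the shortest exposure that keeps plenty of well-stained cells.

Expect a redder background with more debris and contaminants. The false-positive rate is unknown, so stain uninoculated medium alongside the cultures. UV can also weaken acid-fast staining, which dense cultures may hide, and sparse samples and direct specimens therefore need separate validation. Whether this treatment outperforms serum adhesives, coated slides or chemical fixatives has not been established.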